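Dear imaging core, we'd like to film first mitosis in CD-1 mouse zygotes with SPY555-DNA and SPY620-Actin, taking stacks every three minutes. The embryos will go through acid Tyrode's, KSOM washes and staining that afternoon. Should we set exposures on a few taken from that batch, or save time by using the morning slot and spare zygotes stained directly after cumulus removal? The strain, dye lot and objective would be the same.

Thanks for the details. Your morning option calibrates on specimens that skip one of the steps the real ones go through. Settings carry over only if the stand-ins are about as bright, and a handling step can change that even when there is no obvious reason why it should.

The morning spares would keep their zona pellucida, whereas the afternoon embryos lose theirs in the acid. Small as these dyes are, zona-free mouse zygotes are reported to label much more strongly. An exposure that suits the spares could therefore saturate your experiment, blurring neighboring chromosomes into one patch and delivering needless light at every time point. We can't offer a correction factor, since the evidence is qualitative and the cause is unknown.

Please take the first option, and keep the zona removal, as it should give you more signal for less light. Prepare a few extra embryos with the batch, staining for 1.5 hours in oil-free KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Bring them in the final imaging medium, with each dye at 1:1,500. We'll set each channel on those zona-free embryos, leaving room for the DNA signal to rise as the chromosomes condense.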